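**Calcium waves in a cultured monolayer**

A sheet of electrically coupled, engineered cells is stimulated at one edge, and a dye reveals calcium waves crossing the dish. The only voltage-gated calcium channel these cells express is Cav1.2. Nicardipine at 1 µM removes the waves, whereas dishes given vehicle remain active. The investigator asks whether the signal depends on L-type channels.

Such signals arise when spreading depolarisation opens channels that admit calcium. Where several channel types coexist, as in mouse renal pelvis, nicardipine can spare waves that isradipine abolishes, possibly because Cav1.3 resists block or isradipine also inhibits T-type channels. That tissue calls for concentration series with several dihydropyridines and a selective T-type blocker.

These cells, however, contain neither Cav1.3 nor T-type channels, so neither ambiguity applies. The ordinary comparison of one blocker with vehicle is sufficient. Compare wave amplitude and distance across independent cultures, and report the signal as L-type dependent.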